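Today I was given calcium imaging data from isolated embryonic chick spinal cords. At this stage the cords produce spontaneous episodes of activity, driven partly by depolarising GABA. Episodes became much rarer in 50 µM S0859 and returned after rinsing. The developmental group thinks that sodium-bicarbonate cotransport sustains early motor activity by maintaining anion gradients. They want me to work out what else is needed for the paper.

The detail that matters most is that GABA helps drive these episodes. At this concentration S0859 can shut down postsynaptic GABA-A responses within minutes, although glutamatergic currents survive. Removing an excitatory GABA input could make episodes rarer without any change in gradients, and recovery after rinsing fits either account. The limited evidence for this block comes from cultured hippocampal neurons, so I have to find out whether it happens in an intact chick cord.

Fortunately, the two accounts predict different things. The group's idea mainly predicts a shifted reversal potential, while receptor inhibition predicts a smaller conductance.

I will patch spinal neurons of the same embryonic age in whole-cell mode, with known chloride and heavily buffered pH. Tetrodotoxin goes in the bath, and I will evoke currents with local 30 µM isoguvacine, since a quiet cord would have fewer spontaneous currents whatever the cause. I need responses at several voltages before, during and after an exposure matching the imaging protocol. Fitting I = g(V − E_GABA) gives both quantities. I will calculate the block as 1 − g_drug/g_baseline and do the same for vehicle to allow for rundown.

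If conductance is lost, I will titrate gabazine to an equivalent loss and image over the same period. Comparable slowing would mean that receptor inhibition could explain our finding.

The paper also needs a separate test of transport. I will propose knocking down the candidate cotransporter, checking recovery from an acid load, and confirming that GABA-A conductance is intact. Resting pH, chloride and E_GABA must be measured, because losing a transporter need not change them. If we can achieve full deletion and the drug still slows episodes, that isoform is unnecessary for its effect, although related isoforms remain possible.

The group may be right, but we can say so only if the genetic manipulation reproduces the slowing with receptors working. For now, the draft should report fewer episodes in S0859 and leave both explanations explicitly open.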